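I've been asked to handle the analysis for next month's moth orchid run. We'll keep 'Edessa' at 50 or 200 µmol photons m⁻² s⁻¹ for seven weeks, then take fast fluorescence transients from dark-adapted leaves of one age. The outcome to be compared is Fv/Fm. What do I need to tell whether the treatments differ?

Two growth light levels make me think of connectivity, the excitation sharing between photosystem II units. Its estimate is higher in low-light 'Edessa', and multiplying fluxes per reaction centre by the correction factor, 1 + C, can reverse differences or remove their significance.

But my outcome is Fv/Fm. That uses just the minimum and maximum fluorescence, and the correction leaves it untouched. A second analysis would give identical numbers. I'll calculate (Fm − F0)/Fm for each plant and compare the treatments in the ordinary way.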